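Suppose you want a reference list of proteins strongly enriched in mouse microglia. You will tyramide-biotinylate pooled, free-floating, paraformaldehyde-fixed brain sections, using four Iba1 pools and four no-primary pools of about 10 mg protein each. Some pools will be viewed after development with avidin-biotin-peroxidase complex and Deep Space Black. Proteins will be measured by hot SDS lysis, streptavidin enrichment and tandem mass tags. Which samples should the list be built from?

Each channel reports the proteins captured from one pool. A protein earns its place by exceeding the no-primary signal, and the standard error of each group mean scales as 1/√n for n independent pools. Dropping usable pools therefore weakens the list.

Early evidence indicates that pools stained and lysed this way give profiles similar to unstained ones, so they can count toward n. Staining only one group would confound the contrast. It follows that you should stain one pool in each group, confirm that each matches its unstained counterparts, and build the list from all eight.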